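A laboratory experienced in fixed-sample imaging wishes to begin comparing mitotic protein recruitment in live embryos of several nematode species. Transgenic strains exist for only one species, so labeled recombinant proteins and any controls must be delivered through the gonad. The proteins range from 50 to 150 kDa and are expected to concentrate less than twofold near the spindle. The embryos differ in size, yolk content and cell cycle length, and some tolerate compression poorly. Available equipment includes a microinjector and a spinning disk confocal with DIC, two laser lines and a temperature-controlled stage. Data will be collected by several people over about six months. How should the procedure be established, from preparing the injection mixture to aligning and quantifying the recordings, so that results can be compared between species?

Build the comparison around an inert reference co-injected with every protein, starting with polyethylene glycol (PEG). In C. elegans, dextran accumulates in the spindle region after envelope breakdown while PEG does not, so dividing by dextran could erase your less than twofold enrichment. Any brightening from yolk exclusion may also differ between species. Use one laser for the protein, the other for the reference, and DIC for staging.

Label at about one dye per molecule, remove free dye by gel filtration, and freeze enough single-use aliquots for six months. Start with 1 to 2 mg/ml protein and 0.5 mg/ml labeled, nonreactive PEG in a mild potassium buffer, spun cold for 15 minutes at top speed before loading. PEG is bulky for its mass, so 20 to 40 kDa is a reasonable first guess. It may behave differently between species, so check in each that PEG alone stays outside intact pronuclei and then settles near the cytoplasmic level. Also test an inert protein of similar hydrodynamic size and a dye swap, and change the dye or polymer if PEG plateaus clearly above that protein.

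Pilot in the transgenic species, comparing injected and expressed protein. Inject young adult gonads and establish the delay for each species, trying three to six hours first. Mount all species without compression, on polylysine with spacers in egg buffer, and check division timing and hatching against uninjected embryos.

Choose one temperature that all tolerate, often 20°C, measured at the sample. Start with five planes 1.5 µm apart every 10 seconds through first mitosis, with fixed exposures. Collect dark, flat-field, single-label and uninjected images to correct for background, illumination, bleed-through and autofluorescence.

Align recordings on PEG entry into the pronuclei, and show both real time and time scaled from breakdown to anaphase onset. Measure spindle over cytoplasm at the same depth, using regions scaled to spindle size. Report each channel's ratio and, once the reference plateaus, the protein ratio divided by the reference ratio. Recheck the reference if that correction is large. Check that enrichment does not depend on loading, since excess protein can saturate binding.

Aim initially for 15 embryos per protein and species, from at least five mothers over three days, treating mothers as the replicates. Have everyone image every species in interleaved sessions, with written exclusion criteria and one analysis script. Repeating one standard condition monthly will expose drift before it resembles a species difference.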